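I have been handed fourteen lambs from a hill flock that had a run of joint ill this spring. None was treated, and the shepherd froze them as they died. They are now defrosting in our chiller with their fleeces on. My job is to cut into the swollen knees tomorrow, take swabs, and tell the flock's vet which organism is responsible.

Most people would just sear and cut. But wool can shelter bacteria from brief heat, and thawing lets them multiply, so I could end up culturing skin.

I'll clean each site, **apply 70% alcohol first**, let it dry completely, put the bottle and wipes away, and then flame for 2–4 seconds before making a sterile incision. Plenty of contaminants may survive, so a normal-looking knee gets swabbed beforehand for comparison.

I'm borrowing from thin evidence in piglets, so I'll track what share of my control and diseased knees give mixed growth.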